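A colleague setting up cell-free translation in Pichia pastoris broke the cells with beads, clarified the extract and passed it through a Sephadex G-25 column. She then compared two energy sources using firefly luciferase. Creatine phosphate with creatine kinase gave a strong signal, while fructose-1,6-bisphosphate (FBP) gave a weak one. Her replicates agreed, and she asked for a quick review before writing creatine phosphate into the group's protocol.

She should remake the lysate without the column before rejecting FBP. Creatine phosphate comes with its own enzyme, whereas FBP relies on the lysate's glycolysis, and gel filtration probably removes small molecules that this pathway needs. In unfiltered Pichia lysate the ranking can reverse, with FBP giving about twice the creatine phosphate yield. Adding NAD and phosphate to filtered lysate does not appear to achieve this, and NAD can lower yields in unfiltered lysate.

After bead-beating, she should clarify at 1,500 g for five minutes and 8,000 g for ten, then desalt only a portion. She should test both sources in both portions, starting at 20 mM with 35% lysate, using the same luciferase template and no-template controls. Each source then needs its own tuning, with FBP varied jointly with magnesium, buffer, nucleotides and potassium.

Evidence for the twofold advantage is thin, so she should confirm her ranking in independent lysates. If crude lysate with FBP matches or beats her best creatine phosphate reaction, it belongs in the protocol.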